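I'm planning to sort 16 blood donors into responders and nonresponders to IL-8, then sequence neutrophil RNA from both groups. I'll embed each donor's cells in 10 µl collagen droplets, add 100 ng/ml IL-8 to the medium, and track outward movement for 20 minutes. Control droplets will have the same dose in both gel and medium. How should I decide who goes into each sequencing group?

Subtracting that control could mislabel weak responders, because human neutrophils drift slightly outward even with equal IL-8 inside and outside. Whether this is real chemotaxis caused by adsorption to collagen or a gradient-free bias is unsettled.

For each donor, add droplets without IL-8 and reversed droplets with IL-8 only in the gel. Judge direction against these two. Use the uniform control for speed, and report its drift separately. This is workable, though not proven more accurate. Where a donor's group depends on which control you subtract, assign "responder" only with consistent inward movement in reversed droplets. Otherwise, mark the donor unresolved and leave them out of both groups.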